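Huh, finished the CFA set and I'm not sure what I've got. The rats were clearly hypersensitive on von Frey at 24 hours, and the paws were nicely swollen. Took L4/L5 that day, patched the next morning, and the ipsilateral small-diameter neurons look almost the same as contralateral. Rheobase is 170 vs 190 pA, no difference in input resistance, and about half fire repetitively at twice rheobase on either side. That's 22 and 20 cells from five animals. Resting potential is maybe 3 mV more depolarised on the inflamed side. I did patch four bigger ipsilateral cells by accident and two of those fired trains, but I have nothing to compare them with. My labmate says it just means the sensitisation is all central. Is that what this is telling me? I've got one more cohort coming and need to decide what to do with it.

No, it only shows little difference in the cells you sampled, after a night in culture. My first suspect is dilution, since many L4/L5 neurons don't innervate the inflamed paw. Sensitisation may also fade overnight, depend on mediators left behind, or sit mainly in the terminals. And with five rats, a modest rheobase shift could easily be missed.

For the last cohort, inject DiI into both plantar hindpaws 10 to 14 days before CFA, if your protocol allows. Patch labelled cells blind to side, within about two to eight hours of dissociation, without added NGF, and analyse by animal. If you can't trace, still record the same day.

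Two of four larger cells proves nothing yet, but small neurons already sit near repetitive firing, and acute mediators can shift larger ones further towards it. That may not hold after CFA, so include a predefined group above 30 µm from both sides, and compare firing pattern as well as rheobase.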